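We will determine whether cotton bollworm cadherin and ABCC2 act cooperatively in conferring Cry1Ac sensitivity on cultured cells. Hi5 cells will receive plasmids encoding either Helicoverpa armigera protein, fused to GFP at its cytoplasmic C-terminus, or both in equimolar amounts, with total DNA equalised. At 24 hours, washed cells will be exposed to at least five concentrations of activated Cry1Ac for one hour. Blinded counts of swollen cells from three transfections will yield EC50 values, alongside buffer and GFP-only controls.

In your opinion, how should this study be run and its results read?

Both receptors carry a roughly 27 kDa GFP, which raises the question of whether the tags could create or distort cooperation. However, they sit in the cytoplasm, across the membrane from where Cry1Ac binds, and the same fusions are used alone and together, so any effect on either receptor's own activity is already in its reference EC50. GFP's weak self-association is an unlikely source of a large gain in toxin sensitivity. The tags are reasonable, and they usefully identify transfected cells and show receptor levels and localisation.

The study should run as planned. Score swelling as a percentage of GFP-positive cells, choose concentrations that bracket each group's midpoint, and compare log EC50 values across the three transfections. Buffer and GFP-only controls should show little swelling. If cadherin alone never reaches 50%, report its EC50 as above the top dose.

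A coexpression EC50 reproducibly severalfold below that of the better single receptor, despite less of each plasmid, supports cooperation. A value near or above it gives no evidence of cooperation under these conditions.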